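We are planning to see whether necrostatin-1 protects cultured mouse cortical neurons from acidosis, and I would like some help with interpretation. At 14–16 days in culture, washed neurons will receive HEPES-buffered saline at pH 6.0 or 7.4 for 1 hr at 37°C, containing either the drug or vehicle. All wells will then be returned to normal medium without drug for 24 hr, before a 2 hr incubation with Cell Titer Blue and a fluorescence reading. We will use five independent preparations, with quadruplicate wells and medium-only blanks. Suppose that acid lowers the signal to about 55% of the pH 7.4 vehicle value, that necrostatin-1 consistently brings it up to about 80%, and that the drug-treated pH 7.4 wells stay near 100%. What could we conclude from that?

Let's start with what makes the signal. Cell Titer Blue measures resazurin reduction, so we are reading cell number multiplied by metabolic activity. Could necrostatin-1 or leftover acid alter that chemistry? Both were removed a day earlier, and drug-treated pH 7.4 wells stay near 100%, so neither is a credible source of a 25-point gain. Glia also reduce the dye, but in a neuron-rich culture they should mainly add a floor to the signal.

Next we have the saline, washes and solvent. Washing can stress mature neurons, but every well gets the same handling and vehicle. HEPES buffers weakly at pH 6.0, so could the drug simply be softening the acid exposure? At the usual tens of micromolar it adds negligible buffering, and any pH drift should be shared by both acid groups.

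Then we ask what else the drug does inside cells. Necrostatin-1 inhibits RIPK1, but it also inhibits indoleamine dioxygenase and can limit oxidative death independently of RIPK1. That matters for naming the mechanism, though the protection would be real either way.

So we can conclude that necrostatin-1, present during the acid exposure, substantially protects these cultures at 24 hours. It prevents about 25 of the 45 points lost, or roughly 55% of the fall in viability signal, most likely by keeping more neurons alive. That is consistent with RIPK1-dependent death. To claim that mechanism, we would want matching protection from the more selective Nec-1s or from RIPK1 knockdown.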